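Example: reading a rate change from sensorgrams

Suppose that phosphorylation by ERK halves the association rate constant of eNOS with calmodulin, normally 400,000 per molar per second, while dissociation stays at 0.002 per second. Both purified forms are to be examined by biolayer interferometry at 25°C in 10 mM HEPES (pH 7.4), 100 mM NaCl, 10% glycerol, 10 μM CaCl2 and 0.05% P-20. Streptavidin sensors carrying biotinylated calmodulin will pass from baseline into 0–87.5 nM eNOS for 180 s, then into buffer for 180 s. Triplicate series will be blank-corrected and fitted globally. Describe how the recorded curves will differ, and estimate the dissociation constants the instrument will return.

The dissociation constant is koff/kon, which gives 5 nM for unmodified eNOS and 10 nM after phosphorylation. During association, each curve rises with an observed rate of kon × concentration + koff. At 87.5 nM, the rates are 0.037 and 0.0195 per second, corresponding to half-times of about 19 and 36 s. By 180 s, the two forms reach roughly 94% and 87% of sensor capacity, and the proportional gap is wider at lower concentrations. In buffer, both lose about 30% of their signal over 180 s, which is enough to fit the off-rate.

Could eNOS sticking directly to the sensor distort this? A buffer-only blank would not remove such binding, but it would have to supply a sizeable share of the response to obscure a twofold change. Here the protein is purified and below 100 nM, while the salt and P-20 suppress weak electrostatic and hydrophobic adsorption. Specific binding to calcium-loaded calmodulin, meanwhile, approaches saturation and gives a large signal with so large a protein. Any residual sticking should be minor and similar for both forms.

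The simple prediction holds. Phosphorylated eNOS will give more slowly rising, somewhat lower curves, with dissociation phases that overlay those of unmodified eNOS once normalized. The fits should return **about 5 nM for unmodified eNOS and 10 nM for phosphorylated eNOS**.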